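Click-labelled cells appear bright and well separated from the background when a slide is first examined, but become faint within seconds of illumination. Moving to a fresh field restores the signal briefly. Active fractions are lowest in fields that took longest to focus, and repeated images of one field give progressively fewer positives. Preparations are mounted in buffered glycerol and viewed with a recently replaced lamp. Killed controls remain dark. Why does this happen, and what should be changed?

This is photobleaching. Fresh fields are bright and killed controls are dark, so the labelling has worked, but the dye is being destroyed as you look. Buffered glycerol offers little protection, and the new lamp is probably delivering much more light than the old one. Weakly labelled cells drop below the threshold first, so slow focusing lowers the apparent active fraction.

I would make these changes, in this order:

1. Use an antifade mountant. Citifluor AF1, Vectashield or a 4:1 mixture of the two is usual for filters. With cyanine dyes, particularly Cy5, ProLong Diamond is a safer choice than Vectashield, but let it cure for about a day.
2. Cut the excitation to roughly 10 to 25% with neutral density filters or the lamp control. Close the field diaphragm to just outside the camera's view, and shut the shutter between exposures.
3. Keep the click dye unexposed until you capture it. Focus briefly in dim DAPI light, or focus on an adjacent area and move across, then photograph the click channel first. Choosing fields this way also avoids favouring bright cells.
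4. Score from saved images, using one exposure per field, fixed settings and well separated fields. Reset the threshold with killed controls imaged under the new conditions.

To check the fix, take twenty consecutive images of one fresh field under the old and new conditions, and plot cell intensity minus background. Aim for less than about 5 to 10% loss over the time a field normally takes. If fading remains rapid and you use fluorescein, change to Alexa Fluor 488 or ATTO 488 azide. If the dimmer light leaves too little signal, try 2 × 2 camera binning before turning it back up.

Treat the existing counts as underestimates and repeat them, since the bias varies too much between fields to correct reliably. Bleached areas won't recover, but you can remount and image unexposed areas, or use spare filter pieces.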